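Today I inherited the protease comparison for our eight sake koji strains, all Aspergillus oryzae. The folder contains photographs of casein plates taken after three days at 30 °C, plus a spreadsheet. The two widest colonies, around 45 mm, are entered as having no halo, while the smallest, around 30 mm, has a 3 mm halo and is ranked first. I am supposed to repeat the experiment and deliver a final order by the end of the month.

The zeros belong to the fastest spreaders, which makes me doubt the ranking. Their mycelium may simply be lying on top of everything they have digested. Photographing sooner might not rescue this, since little enzyme would have built up. I need the colonies to stand still while their proteases carry on, and refrigeration should do that.

I'll put roughly 1,000 conidia on each replicate plate, using one nitrate-free recipe and one depth. After 3 days at 30 °C, I'll trace the margins and move everything into a closed box at 4 °C for 7 days. On day 10, I'll flood with 0.4 M trichloroacetic acid, measure clearing H and colony C, and report both diameters with (H − C)/2.

I don't know that a week is ideal, so I'll photograph a pilot set in the cold first. I want stationary margins, clearing around a known producer, and opaque blanks. Any strain that still scores zero gets tried on skim milk. The final order will need supernatant assays too, since this could favor cold-active enzymes.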